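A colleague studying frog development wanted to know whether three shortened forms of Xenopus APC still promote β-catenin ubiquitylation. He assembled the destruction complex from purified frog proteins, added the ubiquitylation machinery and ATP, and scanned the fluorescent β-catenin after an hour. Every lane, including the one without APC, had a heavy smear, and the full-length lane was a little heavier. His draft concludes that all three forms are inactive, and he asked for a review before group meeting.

Repeat the comparison with GSK3 partially inhibited in every tube, including the full-length and no-APC references. The heavy smear without APC shows that the AXIN1-kinase complex is doing much of the work alone, so a half-active protein could easily look dead. Slowing phosphorylation suppresses that baseline more than the APC-assisted reaction and can stretch the difference to around sixfold.

First, mix 1 µM phosphatase-treated fluorescent β-catenin, 150 nM AXIN1-GSK3β-CK1α, 200 nM APC and 100 nM neddylated SCF-βTrCP with E1, UBCH5 and ubiquitin. Add CHIR-99021 before starting with 5 mM ATP.

Second, pilot full-length APC and no APC from 0 to 20 µM inhibitor with matched DMSO, stopping at 15, 30 and 60 minutes. About 5 µM and 30 minutes is a reasonable guess, but it has limited support and may not transfer to frog proteins.

Third, calculate f as poly-ubiquitylated β-catenin over total β-catenin in each lane. Avoid the ubiquitin channel, which also contains free chains and modified APC. Count everything above the mono- and di-ubiquitylated bands, because APC produces shorter chains on more molecules.

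Fourth, choose the dose and time giving the largest f(full length)/f(no APC) while the baseline is measurable and substrate remains. The inhibitor competes with ATP, so titrate again after changing ATP or kinase levels.

Fifth, run the whole panel under that condition in three independent experiments and report [f(variant) − f(no APC)]/[f(full length) − f(no APC)]. The forms may separate only into broad tiers.

Finally, use kinase-dead GSK3β or omit the AXIN1-kinase complex as the negative control, since low-micromolar inhibitor leaves the reaction running. Check by phosphodegron immunoblot that phosphorylation follows ubiquitylation, and confirm the order at 60 minutes. The revised draft should also say that a form active here could still fail in embryos, where other factors matter.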